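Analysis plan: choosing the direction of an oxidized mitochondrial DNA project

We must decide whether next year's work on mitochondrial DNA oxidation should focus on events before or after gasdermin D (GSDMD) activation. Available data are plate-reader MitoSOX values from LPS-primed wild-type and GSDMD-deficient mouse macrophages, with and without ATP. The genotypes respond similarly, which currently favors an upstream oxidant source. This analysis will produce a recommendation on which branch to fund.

The usual first move would be to compare fold changes and take a tie as grounds for working upstream. However, ruptured wild-type cells stop contributing fluorescence, so a few bright cells can match many dim knockouts.

We will therefore base the decision on a repeat with and without 5 mM glycine, which suppresses lysis without closing GSDMD pores. Glycine will be present from one hour before ATP until reading ends.

The acceptance criterion is similar LDH release in both genotypes under glycine, sampled before staining and calculated as 100 × (sample − unstimulated)/(fully lysed − unstimulated). This check is essential because the approach has little validation across triggers. Failure will prompt a shorter or milder stimulation. We will also verify comparable cell counts and unchanged baselines.

Blank-subtracted signals will be normalized to unstimulated wells of the same genotype and glycine condition. A two-way ANOVA across independent experiments will test the interaction.

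If glycine uncovers higher wild-type signal, we will pursue events downstream of GSDMD. A tie despite matched lysis will favor upstream or parallel sources at that endpoint.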